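Anyone mapping protein neighbours with the tagging enzyme UltraID might expect its usual biotin pulse to work in any cell. In primary T cells it can yield nothing, possibly because their own enzymes compete for biotin. More biotin for longer gives labeling.

Likewise, tryptophan-free medium activates Chlamydia's starvation genes without necessarily causing another starvation effect, the loss of a transcript's downstream portion, which probably requires greater deprivation. Conditions adequate for one response can conceal another entirely.

**Worked case**

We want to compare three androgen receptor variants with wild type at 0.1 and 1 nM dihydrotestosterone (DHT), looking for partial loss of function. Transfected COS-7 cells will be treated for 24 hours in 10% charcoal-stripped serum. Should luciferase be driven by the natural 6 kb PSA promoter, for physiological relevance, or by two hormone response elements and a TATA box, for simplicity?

These doses sound ample for a tightly binding hormone. But like the brief pulse or mild starvation, they may not reach a demanding readout. With wild type at baseline, defective variants would look normal.

Promoters can differ sharply in hormone requirement. PSA can be almost silent at 1 nM despite strong induction at 10 nM, whereas tandem elements respond well at 1 nM. Since low dose is the question here, choose the tandem reporter instead of strengthening the treatment.

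Experience varies between laboratories, so first pilot both from 0.1 to 100 nM. Expect little at 0.1 nM even from tandem elements, and confirm important variants on PSA at a dose that induces it.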